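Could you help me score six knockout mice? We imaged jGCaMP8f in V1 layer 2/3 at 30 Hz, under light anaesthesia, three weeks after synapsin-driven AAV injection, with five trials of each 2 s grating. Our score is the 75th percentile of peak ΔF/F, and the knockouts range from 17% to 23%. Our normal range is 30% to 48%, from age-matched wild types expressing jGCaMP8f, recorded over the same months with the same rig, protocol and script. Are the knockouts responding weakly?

Yes, their calcium responses are low, and you can use your normal range as it stands.

A norm needs converting when it comes from a different indicator. With gratings at 30 Hz, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f despite its larger single-spike signal, so an inherited range can make healthy mice look impaired. Your wild types expressed jGCaMP8f under the same protocol, so the indicator's kinetics and any peaks lost between frames are already reflected in your range. Go ahead with the ordinary comparison.

1. Apply your routine checks for motion, expression, cell health and anaesthetic depth to both groups, preferably blind to genotype.
2. Keep the shared analysis. A standard version subtracts 0.7 times the neuropil signal and calculates (F − F0)/F0, with F0 averaged over the 0.7 s before the grating.
3. Identify cells with a stimulus-evoked increase by one-way ANOVA at P < 0.01. Take each cell's peak at its preferred grating, using five trials throughout.
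4. Calculate one 75th percentile per mouse and plot the knockouts beside the individual wild types. At 17% to 23%, all six lie below your lower limit of 30%.
5. Compare the groups with Welch's t-test on those scores and report the difference with its confidence interval. Use mice as the replicates, because cells from one animal are not independent.
6. Compare the fraction of responsive cells per mouse as well. This helps show whether fewer cells respond, in addition to the responding cells giving smaller signals.

If the quality checks pass, report reduced grating-evoked calcium responses in the knockouts. Establishing whether that reflects fewer spikes or altered calcium handling would take a separate experiment, such as cell-attached recording.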